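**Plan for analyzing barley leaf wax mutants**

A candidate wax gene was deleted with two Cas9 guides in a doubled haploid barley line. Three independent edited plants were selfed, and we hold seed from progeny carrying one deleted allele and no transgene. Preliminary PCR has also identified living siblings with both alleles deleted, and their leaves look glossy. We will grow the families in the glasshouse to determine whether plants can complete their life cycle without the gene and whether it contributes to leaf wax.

We will use a standard comparison of independent mutants with their wild-type siblings. Such mutants need a genome-wide check for loss of heterozygosity when the parent's homologs differ, because editing or selection can fix the same haplotype in all of them and confound both viability and phenotype. Our parent is a doubled haploid, and the plants have only been selfed. Replacing a stretch of one homolog with the other exposes no hidden parental variants, so that check is unnecessary.

1. **Verify the alleles.** We will sequence each deletion junction and use internal primers, with an amplification control, to confirm that nulls lack the gene.
2. **Check segregation.** We will record germination, genotype the seedlings in each family, and test the counts against 1:2:1 by chi-square with two degrees of freedom. A shortage of nulls would suggest reduced transmission or survival.
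3. **Grow matched plants.** Nulls and wild-type siblings will be randomized within glasshouse blocks. Siblings share a tissue culture history, which helps control for changes acquired during regeneration.
4. **Measure the traits.** Staff unaware of the genotypes will measure wax mass per unit area on leaves of the same position and age, and record survival and seed set. Each plant will count as one replicate.
5. **Estimate the effect.** We will model wax load by genotype, family, their interaction and block, and report each family's difference with a 95% confidence interval.
6. **Follow up exceptions.** Off-target edits, suppressors and aneuploidy remain possible. A family with distorted segregation or a discordant phenotype will be backcrossed and examined further.

If nulls appear at about the expected frequency and set viable seed, we will report the gene as dispensable under these glasshouse conditions. If reduced wax follows the deletion in all three families, we will conclude that the gene contributes to leaf wax in this line.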